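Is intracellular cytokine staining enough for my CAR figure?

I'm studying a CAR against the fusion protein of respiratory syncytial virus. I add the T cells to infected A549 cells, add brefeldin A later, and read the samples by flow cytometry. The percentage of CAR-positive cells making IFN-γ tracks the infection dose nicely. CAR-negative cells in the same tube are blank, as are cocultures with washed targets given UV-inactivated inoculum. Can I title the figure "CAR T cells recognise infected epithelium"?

Add wells containing only T cells and purified virions before you use that title. Fusion protein sits on particles as well as infected cells, and higher doses yield more particles. Flow cytometry identifies which T cell responded, but cannot tell you what triggered it. CAR-negative cells stay blank either way, while washing and UV controls miss progeny released during coculture. Whether particles activate your particular CAR needs testing.

1. Plate 50,000 T cells with no virus or 0.5–8 infectious units per cell. Compare specific-CAR, irrelevant-CAR and non-transduced cells, including anti-CD3/CD28 positives. Collect supernatant at 24 hours without brefeldin A, and stain parallel wells on your usual schedule. Activation restricted to your CAR indicates virion recognition.

2. Quantify released virus at each infection dose by RT-qPCR. If you can, match virion-only wells to those genome counts. A similar response means virions might explain your figure. Avoid subtracting percentages, since the two stimuli need not be additive.

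3. Pick the coculture day by staining intact A549 cells for fusion protein. Skip permeabilisation here, because internal antigen can appear well before surface antigen.

4. Look for damage to the targets. With an existing reporter virus expressing non-secreted luciferase, calculate supernatant signal after six hours of coculture divided by that from infected wells without T cells. Values exceeding non-transduced controls indicate recent lysis. Also test virus-free targets expressing fusion protein, to establish that cell-bound antigen can trigger the receptor.

5. Don't count lower viral load as killing. Put cell-free coculture supernatant on other infected cells, with and without cytokine-neutralising antibodies, to reveal soluble antiviral effects.

6. Give the targets an unrelated antigen and test its CAR across infection doses. A declining response suggests suppression that virion stimulation might be hiding.

Surface staining plus specific lysis would support your title. Until then, write "CAR T cells respond to cell-associated antigen, virion-associated antigen or both".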